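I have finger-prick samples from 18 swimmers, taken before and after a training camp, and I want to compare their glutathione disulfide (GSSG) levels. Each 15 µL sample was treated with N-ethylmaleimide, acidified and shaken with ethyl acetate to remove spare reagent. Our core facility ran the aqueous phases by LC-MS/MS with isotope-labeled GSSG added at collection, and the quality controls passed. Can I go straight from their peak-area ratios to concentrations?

Enzymatic cycling assays read GSSG as a reaction rate, so anything that slows glutathione reductase looks like less GSSG. When extract makes up much of such a reaction, ethyl acetate can remove most of the signal, and three five-volume octanol extractions are the better cleanup. Your facility used mass spectrometry, however, so there was no enzyme to inhibit. Go ahead and convert the analyte-to-internal-standard ratios with the calibration curve, apply any dilution factor and compare each swimmer's paired values. You have no reason here to change solvents or rerun samples.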